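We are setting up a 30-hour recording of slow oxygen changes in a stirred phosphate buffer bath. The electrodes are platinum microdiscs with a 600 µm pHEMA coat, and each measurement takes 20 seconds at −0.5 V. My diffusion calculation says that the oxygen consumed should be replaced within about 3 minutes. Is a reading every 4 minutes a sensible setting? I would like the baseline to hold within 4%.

Read hourly instead. Your calculation covers replenishment, but accumulated pulses can also make the current grow under this coating, imitating rising oxygen. At roughly 0.1% each, your 450 pulses could add nearly half to the signal. Divide your 4% tolerance by 0.1% to get a ceiling of 40 pulses, which over 30 hours means at least 45 minutes between them. The per-pulse figure is provisional, so first run three or more sensors for 30 hours in protein-free buffer at unchanging oxygen and temperature. Slow down further if they gain over 4%.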